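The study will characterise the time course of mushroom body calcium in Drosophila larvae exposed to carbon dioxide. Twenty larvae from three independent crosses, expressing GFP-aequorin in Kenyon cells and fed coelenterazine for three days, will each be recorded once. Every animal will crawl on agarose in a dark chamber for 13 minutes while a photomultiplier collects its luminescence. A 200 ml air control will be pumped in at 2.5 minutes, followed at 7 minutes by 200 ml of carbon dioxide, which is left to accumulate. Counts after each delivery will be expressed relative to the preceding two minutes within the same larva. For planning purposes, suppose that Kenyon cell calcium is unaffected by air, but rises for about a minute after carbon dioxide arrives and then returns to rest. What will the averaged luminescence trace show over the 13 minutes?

Aequorin is normally characterised in buffered, oxygenated conditions, so I wonder whether it still behaves in a larva sitting in accumulating carbon dioxide. The tissue will acidify and may become short of oxygen. To mimic a response, either change would have to increase emission at constant calcium. Yet aequorin tolerates moderate acidification, which tends, if anything, to reduce its calcium sensitivity and dim GFP. Charged aequorin also already carries its oxygen as a coelenterazine peroxide. Oxygen is needed for recharging, but that is slow and matters little over six minutes.

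I also wonder whether the response could exhaust the reporter. That would require high, sustained calcium, and a minute of ordinary activity should leave much of the pool built up over three days.

I therefore expect a roughly flat trace near the normalised baseline for the first seven minutes, with no response to air at 2.5 minutes and spontaneous peaks largely averaged out. Light will rise shortly after carbon dioxide arrives, stay elevated for about a minute, and return to around baseline from roughly 8 to 13 minutes. The tail might sit slightly low, but I would not expect the reporter to create a sustained rise or second peak.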